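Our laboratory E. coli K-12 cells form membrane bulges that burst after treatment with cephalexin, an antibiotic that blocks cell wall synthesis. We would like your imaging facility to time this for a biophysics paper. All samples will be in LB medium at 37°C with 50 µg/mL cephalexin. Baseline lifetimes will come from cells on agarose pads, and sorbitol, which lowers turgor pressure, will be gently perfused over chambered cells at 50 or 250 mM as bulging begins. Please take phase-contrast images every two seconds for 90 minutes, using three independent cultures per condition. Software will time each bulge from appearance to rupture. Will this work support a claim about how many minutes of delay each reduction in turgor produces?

A delay is the difference between two lifetimes, so what separates the cells being compared? The treated cells receive sorbitol, but they also sit in flowing liquid, while the baseline cells lie under agarose. Would that matter? A bulge is membrane pushed through a hole in the wall, and it ruptures when stretched too far. A gel can support or deform it, whereas liquid leaves it free and exposed to drag. Oxygen and nutrient supply also differ, affecting the growth that drives wall damage. Lifetimes could therefore shift either way without any sorbitol, and more cultures would only measure that bias more precisely.

Could the two doses rescue the comparison? They share a chamber, so they show the effect of going from 50 to 250 mM. Neither supplies the zero point, and extrapolating would require a linear response that I have no reason to assume.

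Is the osmotic change large enough? Multiplying concentration by the gas constant and temperature gives about 1.3 atmospheres at 50 mM and 6.4 at 250 mM, substantial beside a turgor of roughly one to a few atmospheres. Cells compensate by accumulating solutes over minutes, however, so these figures describe the imposed step rather than a sustained fall in turgor. Adding sorbitol as bulging begins sensibly limits prior adaptation.

Are the frames frequent enough? Two-second sampling introduces only a few seconds of error across appearance and rupture, which is negligible for delays of minutes.

As it stands, I do not think the work supports the claim, because the change of mounting risks being counted as a sorbitol effect. I am sure of the confounding, though unsure of its size. Measure the baseline in the same chambers, splitting each culture across conditions and perfusing sorbitol-free LB with cephalexin at the same flow and timing. Then report the delay for each sorbitol concentration, since turgor itself is not measured. With those changes, the imaging is worth doing.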